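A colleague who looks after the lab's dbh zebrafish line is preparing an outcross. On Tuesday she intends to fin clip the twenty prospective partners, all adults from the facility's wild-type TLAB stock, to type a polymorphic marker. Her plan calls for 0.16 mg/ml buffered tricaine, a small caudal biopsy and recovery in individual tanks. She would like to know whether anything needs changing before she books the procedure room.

A hasty review would see "dbh" beside "fin clip" and halve the anesthetic, risking light anesthesia in fish that have no need of a lower dose.

The concern behind that reflex applies to adult dbh homozygotes. Experience with one allele on TLAB, which is only anecdotal, is that they often die after being clipped under 0.16 mg/ml tricaine and survive 0.08 mg/ml. That makes the half dose the default for known homozygotes. It is also worth trying, with careful checks of anesthetic depth, in ungenotyped offspring of two carriers, about a quarter of which will be homozygous.

Tuesday's fish, however, all come from the wild-type stock. They share the TLAB background with the mutants and will later be paired with that line, but neither fact gives them the mutation. The standard dose is appropriate for them.

She should book the room and proceed at 0.16 mg/ml as written, making sure as usual that each fish is unresponsive before the biopsy and swimming normally afterward.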